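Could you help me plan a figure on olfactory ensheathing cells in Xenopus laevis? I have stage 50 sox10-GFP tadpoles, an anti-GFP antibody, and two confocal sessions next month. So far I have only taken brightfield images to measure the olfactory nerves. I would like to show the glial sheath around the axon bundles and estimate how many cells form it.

Build the figure around vimentin staining. In this nerve, expect sox10-GFP to show only a few round, mostly superficial cells, even with anti-GFP. Counting them would miss the roughly 300 fusiform cells that vimentin reveals throughout the nerve.

Electroporate fluorescent dextran into the nose to label axons. About three days later, fix for one hour and cut 300 µm horizontal slices. Incubate in anti-vimentin at 1:250 for two nights at 4°C, then add a fluorescent secondary and a nuclear stain.

Collect full-thickness stacks and reslice them at anterior, middle, and posterior levels. Your main panel should show vimentin-positive processes surrounding axon-filled spaces. Count the nuclei of these bipolar cells and call them putative ensheathing cells, since fibroblasts may also stain.

Give the reporter an overview, close-ups of isolated cell bodies, and cross-sections showing their position. Label these panels "sox10-GFP-positive cells," because their identity is unknown.

The reporter pattern comes from one line, and other labs' results are mixed, so use your first session to check both labels in your own animals.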